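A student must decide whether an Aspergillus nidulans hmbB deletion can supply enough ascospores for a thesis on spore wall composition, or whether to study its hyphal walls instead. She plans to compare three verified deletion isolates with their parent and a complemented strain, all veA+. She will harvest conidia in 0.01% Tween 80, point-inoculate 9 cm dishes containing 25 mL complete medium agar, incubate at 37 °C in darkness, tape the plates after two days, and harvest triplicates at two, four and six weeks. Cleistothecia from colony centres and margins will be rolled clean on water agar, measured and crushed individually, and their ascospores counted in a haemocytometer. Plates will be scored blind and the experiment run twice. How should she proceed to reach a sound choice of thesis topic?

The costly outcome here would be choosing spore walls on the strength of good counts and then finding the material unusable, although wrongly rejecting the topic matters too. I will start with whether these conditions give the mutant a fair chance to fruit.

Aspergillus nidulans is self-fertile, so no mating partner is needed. Darkness and taping suit the veA+ parent, but could this mutant need different aeration? Only evidence from experiments on these strains answers that, and it is thin. Taped or ordinary-depth plates give tiny, nearly barren cleistothecia, whereas deep, unsealed plates give a few spore-rich ones at the perimeter.

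Before choosing, she should add triplicate dishes holding 40–45 mL, never taped, for each strain and harvest, and crush ten perimeter cleistothecia from each set, noting how common large ones are. Around 10,000 spores each at four weeks, against about a hundred under tape, would show that the original plates understated supply. Spore walls are then feasible if enough bodies form, although most spores will be inviable. If deep plates also yield little by six weeks, she should choose hyphal walls.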